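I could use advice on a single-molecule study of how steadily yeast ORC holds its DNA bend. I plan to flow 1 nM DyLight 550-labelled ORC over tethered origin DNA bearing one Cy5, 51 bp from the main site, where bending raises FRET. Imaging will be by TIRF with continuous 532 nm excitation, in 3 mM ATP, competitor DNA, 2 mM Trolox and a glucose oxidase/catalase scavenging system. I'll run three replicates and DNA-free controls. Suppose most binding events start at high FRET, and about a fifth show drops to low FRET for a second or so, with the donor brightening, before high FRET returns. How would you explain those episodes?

Let's draw the trace: acceptor down, donor up, then both return. The donor stays visible throughout, so ORC remains bound while transfer falls. Could Cy5 have bleached? Bleaching is permanent, and we have only one acceptor on each DNA, so the return of high FRET rules that out.

Blinking deserves more thought because it is reversible. Reading FRET as distance, as established on simple labelled nucleic acids, relies on an acceptor that stays active and dyes that move fairly freely. Removing oxygen lengthens Cy5 dark states, but we have 2 mM Trolox, which, with its usual oxidised fraction, suppresses them well. We also have no stated high thiol concentration or strong red illumination to drive long-lived switching. Second-long blinks in a fifth of events are therefore unlikely.

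What changes when we add a protein? ORC could alter a nearby dye's brightness or freedom. But simple enhancement of the donor would not make the acceptor fall, and an orientation effect would need flexibly attached dyes to lock unfavourably for a whole second. Straightening the DNA explains it much more easily, since 51 bp spans roughly 17 nm and releasing the arm can readily carry Cy5 out of efficient range.

So we'd read these episodes as transient unbending: ORC keeps its grip on the main site, releases the distal contact for about a second, then recaptures it. The bent state dominates but opens occasionally. We can estimate opening rates from the number of drops per total high-FRET time, and rebending rates from the low-FRET dwells. Weakening the distal B1 contact should increase the time spent unbent.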